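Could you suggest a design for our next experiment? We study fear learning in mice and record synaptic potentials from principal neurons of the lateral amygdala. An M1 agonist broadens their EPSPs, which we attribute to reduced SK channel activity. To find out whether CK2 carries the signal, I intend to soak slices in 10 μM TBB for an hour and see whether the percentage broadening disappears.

Plan around SK current. TBB can broaden EPSPs unaided, even with SK blocked, so your percentage could vanish against an inflated baseline while the agonist still suppresses the channels.

In vehicle and TBB slices, use perforated patch with TTX and XE-991. Measure tails after 100 ms steps from −50 to +10 mV, before agonist, during it, and in 100 nM apamin. Compute F = (I_agonist − I_apamin)/(I_baseline − I_apamin). CK2 dependence predicts F nearer 1 in TBB.

The evidence is hippocampal and mixed across labs, so check TBB alone on your amygdala EPSPs.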